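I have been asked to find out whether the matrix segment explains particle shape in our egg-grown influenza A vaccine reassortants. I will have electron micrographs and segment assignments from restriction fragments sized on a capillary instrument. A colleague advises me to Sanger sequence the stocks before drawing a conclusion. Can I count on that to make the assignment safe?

I can count on it to reveal amino acid changes and mixtures above its detection limit, but sequencing alone won't establish what causes the shape. I do need it. The capillary instrument still reads only restriction fragments. Digest-typed stocks like mine occasionally show both parental versions when sequenced, and nearly all carry amino acid differences.

I'll sequence all eight segments from the passage that goes on the microscope grids, plus our own parental stocks. I'll read the raw traces where the parents differ, and use known parental mixtures to learn how small a minority I can see. If both alleles appear at several sites along a segment, I'll repeat from fresh RNA with a no-template control. For a persistent mixture, plaque purification is my first thing to try, followed by genotyping and imaging several subclones.

Those subclones will share their founder's mutations, so I also need independently derived reassortants, sequenced because they often share changes too. If shape follows the matrix segment across verified clones, whatever their other changes, I'll credit it. If shape tracks a mutation, I'll pursue that.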